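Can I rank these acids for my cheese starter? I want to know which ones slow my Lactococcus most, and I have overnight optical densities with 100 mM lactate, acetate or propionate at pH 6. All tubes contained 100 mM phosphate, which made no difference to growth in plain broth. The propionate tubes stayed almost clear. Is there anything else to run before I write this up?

You could be blaming propionate for what propionate and phosphate do together. Buffer that is harmless alone can magnify or reverse an acid's effect. Evidence across species is thin, so check your starter.

Run each acid and acid-free broth at 0, 10, 50 and 100 mM phosphate, with matched starting pH and three independent cultures. Divide blank-corrected readings by the acid-free reading at the same phosphate level. If the ratios shift, report each with final pH, since drift also matters. Skip sodium top-ups, which raise ionic strength, a possible cause.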